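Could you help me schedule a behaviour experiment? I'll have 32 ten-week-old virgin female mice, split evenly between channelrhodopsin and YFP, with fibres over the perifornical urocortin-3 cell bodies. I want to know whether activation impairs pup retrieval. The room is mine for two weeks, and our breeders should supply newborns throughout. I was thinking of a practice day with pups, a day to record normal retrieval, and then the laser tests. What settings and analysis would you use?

The biggest change is to remove both preliminary pup days. With these cells, a single unstimulated test leaves virgin females retrieving promptly under later activation, most likely because they learn parenting that the stimulation cannot overcome. Your practice day may do the same, as may selecting good retrievers.

Use the first week to accustom the mice to the room and tether, keeping them pup-naive. In the second week, run laser ON on Monday, OFF on Wednesday and ON on Friday. That order hasn't been shown to be the best, but it works, and it keeps the gaps equal and longer than the 24-hour minimum. Sixteen per group is about right. Give the YFP females the same sequence and light.

For each test, set one or two pups aged one to four days in the home cage, across from the nest. On laser days, whenever the female's snout touches a pup, give a 2-second train of 20 ms blue pulses at 20 Hz, measuring 5 mW at the fibre tip. Take the pups out five minutes after first contact, or straight away if she bites one.

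Log the number retrieved, the latency and the time she spends in the nest with pups. A female that never retrieves contributes a censored latency, so don't drop her or pretend that she retrieved at the cutoff.

Make the group-by-session interaction your main test, as the overall group comparison may show nothing. YFP females should get better each time, whereas opsin females should retrieve fewer pups, and more slowly, on Friday. Don't abandon the experiment if Monday looks unimpressive.

When you write it up, remember that Wednesday follows a stimulated session and isn't a true baseline. Friday's deficit could reflect that day's light, accumulated effects or both. Order your first pups for the Monday of week two, and have the laser running when they go in.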